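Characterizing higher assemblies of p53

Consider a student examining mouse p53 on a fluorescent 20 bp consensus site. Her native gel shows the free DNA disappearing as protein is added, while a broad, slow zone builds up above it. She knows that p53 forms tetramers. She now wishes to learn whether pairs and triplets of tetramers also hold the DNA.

Scan for the DNA's dye on an SDS gel of the mildly fixed reaction. To prepare it, treat with 0.025% glutaraldehyde for 20 minutes, omit heating, and run at 4°C. Glutaraldehyde's weak reactivity toward duplexes suggests that all fluorescence should reach the front, yet probe accompanies the fixed p53. It marks the tetramer at roughly 260 kDa and larger multiples at intervals of 200–250 kDa. A native gel leaves size uncertain, and protein stain alone says nothing about DNA, whereas overlaying this scan on the stain answers both questions.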